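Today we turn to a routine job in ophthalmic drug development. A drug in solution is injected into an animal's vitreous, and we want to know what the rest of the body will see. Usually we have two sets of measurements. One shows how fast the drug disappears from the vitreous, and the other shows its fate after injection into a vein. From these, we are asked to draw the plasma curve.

Picture a tank draining into a sink. It is tempting to call the tank the vitreous and the sink the blood, and stop there. But suppose a second tank sits between them, draining almost as slowly. Neither of your experiments would reveal it, yet a quickly cleared small molecule might now peak at 10–24 hours rather than 2, and about half as high.

We call that second tank a transit compartment, without claiming any anatomy for it. Its contents obey dB/dt = k1·A − k2·B, where k1·A is vitreal outflow and k2·B feeds your intravenous model.

Does it always matter? The evidence is limited, labs get different answers, and some drugs peak well short of one vitreal half-life. You must find out for yours.

So simulate without the tank, and then with it, setting k2 equal to k1, threefold lower and threefold higher. Draw blood frequently from the first hour through three vitreal half-lives, and follow the tail to six. Hold your measured vitreal and systemic rates constant, and fit k2 to the plasma data. Then ask which model captures the shape, because both give the same area.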